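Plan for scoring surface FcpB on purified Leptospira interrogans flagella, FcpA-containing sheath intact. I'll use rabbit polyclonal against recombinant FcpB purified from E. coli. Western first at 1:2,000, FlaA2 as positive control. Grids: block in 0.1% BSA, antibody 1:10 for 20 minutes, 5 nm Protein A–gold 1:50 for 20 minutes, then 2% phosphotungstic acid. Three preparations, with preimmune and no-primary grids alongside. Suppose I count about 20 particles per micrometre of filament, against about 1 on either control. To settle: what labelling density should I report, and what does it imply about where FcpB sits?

The antiserum could bind something besides FcpB, particularly the abundant sheath protein FcpA, and preimmune serum would not reveal cross-reactivity acquired through immunisation. However, the immunogen came from E. coli, so it contained no leptospiral FcpA, and the two proteins are not close homologues. Cross-reaction would have to supply most of a twentyfold signal to overturn the localisation, which is unlikely. A single Western band at the FcpB position would add support, although that assay uses denatured protein and more dilute serum.

Serum at 1:10 could also stick to lightly blocked filaments, as could Protein A–gold. The controls measure this directly: with preimmune serum at the same dilution, it accounts for only about 5% of the count.

Purification, adsorption or staining might disturb the sheath and expose buried protein. The sheath is intact here, though, and dilute BSA and brief antibody incubations should not strip it. Phosphotungstate and drying come after labelling, so they cannot create new antibody binding, and 5 nm gold remains visible in thin stain.

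The density to report is about 19 particles per micrometre above background, alongside the raw value of 20 and control values of 1. This indicates that FcpB is exposed on the filament surface, consistent with its being a sheath component. The figure measures accessible labelling and is not a count of FcpB molecules. Because antibody and Protein A can place the gold roughly 15–20 nm from its epitope, it does not establish direct contact with FcpA.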